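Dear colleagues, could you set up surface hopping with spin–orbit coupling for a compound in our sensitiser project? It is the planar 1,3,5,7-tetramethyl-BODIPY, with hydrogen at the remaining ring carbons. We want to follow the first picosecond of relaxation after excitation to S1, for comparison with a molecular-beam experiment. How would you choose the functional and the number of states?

Modelling the surroundings is normally the headache, but a molecular beam lets us treat the dye as isolated.

With BODIPY sensitisers, we also ask whether a benchmark of the low states would miss something remote but powerfully coupled. In the core-iodinated ones it does. Excitations from iodine lone pairs couple to the ππ* states by hundreds of cm⁻¹ or more, and B3LYP puts them over 1 eV too low while fitting the spectrum nicely. That problem requires a heavy atom to supply both the lone pairs and the large coupling. Your compound contains nothing heavier than fluorine, so it has no such states to misplace.

We'll proceed in the ordinary way, comparing a few functionals with a wavefunction reference for the lowest singlets and nearby triplets. We will take the best match and propagate the states within energetic reach. Expect very little triplet population in that first picosecond.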